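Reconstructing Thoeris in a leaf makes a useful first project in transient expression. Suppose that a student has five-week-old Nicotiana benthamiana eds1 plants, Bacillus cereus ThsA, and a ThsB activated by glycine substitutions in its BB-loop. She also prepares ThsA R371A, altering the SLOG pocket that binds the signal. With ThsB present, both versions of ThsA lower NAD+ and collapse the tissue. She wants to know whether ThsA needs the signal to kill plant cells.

These two treatments cannot answer her question, because damaging a sensor need not leave an enzyme at rest. The SLOG domain appears also to suppress catalysis. Unstimulated wild-type ThsA causes mild NAD+ loss and spares the leaf, whereas R371A can kill unaided.

The decisive comparison therefore omits ThsB. She should express R371A alone beside wild type, catalytically dead N112A, empty vector and constitutively active SARM1. She should measure NAD+ at about 40 hours, verify similar ThsA abundance, and score death on days five to six. Depletion beyond that of wild type identifies a gain of function. Adding N112A to the pocket mutant should abolish both depletion and death.

Signal dependence is then tested with wild-type ThsA, paired with either active ThsB or its catalytic-glutamate mutant, at a producer dose that is harmless alone.

The evidence for this behavior is limited to one overexpressed ThsA in one plant species, and heightened sensitivity to plant metabolites remains a possible explanation. Each new ortholog or host needs the same comparison.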